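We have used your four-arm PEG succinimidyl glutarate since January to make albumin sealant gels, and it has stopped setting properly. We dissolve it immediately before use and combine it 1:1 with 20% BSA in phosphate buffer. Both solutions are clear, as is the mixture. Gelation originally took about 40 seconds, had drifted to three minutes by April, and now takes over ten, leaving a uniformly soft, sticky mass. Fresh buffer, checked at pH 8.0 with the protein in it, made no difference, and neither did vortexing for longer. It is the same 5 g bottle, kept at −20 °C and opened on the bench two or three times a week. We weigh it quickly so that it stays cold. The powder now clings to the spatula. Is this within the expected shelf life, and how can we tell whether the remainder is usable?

Your PEG has most likely hydrolysed. Opening the bottle cold lets moisture condense on the powder, destroying the reactive NHS esters, which explains the clinging and the progressively slower, softer gels. Shelf life assumes dry, sealed storage, so this can happen well before the date on your lot's certificate. I would replace it.

To check the remainder:

- The quickest test is to gel old and unopened PEG side by side with the same BSA solution. If only the new material sets in about 40 seconds, you have your answer. If both are slow, try another BSA lot.
- Without new PEG, dissolve some at 0.25 mg/mL in pH 7 phosphate buffer and read its absorbance at 260 nm immediately. Add 20 µL of 5 M NaOH per mL and reread within a minute. Active ester releases NHS, so a high initial reading with little rise confirms hydrolysis.

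Drying will not restore activity, and adding extra powder is unreliable because dead arms leave defects in the network.

For the next bottle:

- Let it reach room temperature in a desiccator, about an hour, before opening.
- Divide it into single-use vials, ideally under dry nitrogen or argon, and store them with desiccant at −20 °C.
- Warm each vial before opening, and record your first gel time as a benchmark.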